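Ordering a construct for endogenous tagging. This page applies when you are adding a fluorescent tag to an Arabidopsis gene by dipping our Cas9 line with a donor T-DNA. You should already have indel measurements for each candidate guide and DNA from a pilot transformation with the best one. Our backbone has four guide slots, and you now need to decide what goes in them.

1. Amplify pilot DNA from outside both homology arms and count correct full-length alleles, because junction PCR also scores imprecise events.
2. If a few percent of plants qualify, fill only one slot. Further cassettes, identical or different, may cut no better and can reduce precise yield severalfold while junction positives stay plentiful.
3. Consider filling more slots if targeting is poor, since that is where they can help.
4. Dip the original alongside any redesign and compare precise counts, because the evidence is thin and results differ between labs.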